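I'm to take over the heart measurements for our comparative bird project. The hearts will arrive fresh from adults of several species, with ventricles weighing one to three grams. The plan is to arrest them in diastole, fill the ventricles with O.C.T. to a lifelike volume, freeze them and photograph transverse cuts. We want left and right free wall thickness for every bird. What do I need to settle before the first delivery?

The main thing is how much to inject. My instinct says one stroke volume, since that sounds physiological. But bench experience says to expect that fill to rupture the right ventricular wall at freezing, and I need that wall whole. Half is the place to start.

So I'll trim off the atria, outflow tract and fat within six hours of death, blot, and weigh to 0.01 g. With mass M in grams, predicted stroke volume is 0.175 × M^1.05 mL per ventricle. Halving that gives about 0.09 mL for a 1 g heart, 0.18 mL for 2 g and 0.28 mL for 3 g. I'll tape those figures above the balance.

That fill is known to work in adult junglefowl and tinamous, and our species list is wider, so I'll ask for a few spares and look at their right walls before freezing and after cutting. An early tear means injecting less and checking my dissection. For a tear that appears only later, I'll try less medium first. Collapsed cavities mean hunting for leaks before adding any. Once I have whole walls and clear chambers, every bird gets that same fraction.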